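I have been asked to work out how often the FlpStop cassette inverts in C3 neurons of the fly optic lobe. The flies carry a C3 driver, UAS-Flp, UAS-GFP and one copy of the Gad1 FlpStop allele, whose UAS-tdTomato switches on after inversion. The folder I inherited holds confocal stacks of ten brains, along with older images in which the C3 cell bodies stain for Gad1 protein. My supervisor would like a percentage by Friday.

Can I trust red as my readout? A UAS reporter inside a gene can stay dark despite GAL4 and Flp, apparently when the cell keeps that gene silent. If I were counting Gad1 FlpStop in cholinergic neurons, I would expect little red and would try a broad driver before blaming the stock. But C3 cells stain for Gad1, so this locus is active in them. I will simply count. For each brain, I will divide the double-positive cells by the GFP-positive cells, then report the mean and spread as my minimum estimate of inversion.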